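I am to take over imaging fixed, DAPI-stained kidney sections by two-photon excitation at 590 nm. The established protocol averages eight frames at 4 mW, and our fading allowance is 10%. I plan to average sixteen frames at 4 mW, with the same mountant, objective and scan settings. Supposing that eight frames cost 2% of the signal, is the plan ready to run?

I'm predicting fading for an exposure I haven't tried, and such predictions go astray when they use a scaling rule taken from other material. The tempting import here would be that bleaching goes as power cubed. Fixed, mounted DAPI near 590 nm has an exponent above 1 but no higher than 2, so tripling power should speed fading 3–9 times, not 27.

But an exponent can only mislead me if I change the power, and I'm staying at 4 mW. The power ratio is one, and one raised to any exponent is still one. I'm simply repeating this preparation's own exposure twice.

Each set of eight frames leaves about 98% of the signal, so sixteen should leave about 96%. That is comfortably inside the allowance. I'll set sixteen frames and run the sections as planned.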